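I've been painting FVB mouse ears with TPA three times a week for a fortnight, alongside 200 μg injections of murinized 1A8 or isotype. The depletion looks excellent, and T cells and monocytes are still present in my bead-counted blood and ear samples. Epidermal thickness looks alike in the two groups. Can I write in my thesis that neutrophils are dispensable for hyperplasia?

First find out whether those monocytes became more numerous. Your antibody can increase them, and they might stand in for the missing neutrophils. Compare monocytes per microliter and per ear with your TPA-treated isotype group, using ratios and confidence intervals, because percentages rise through neutrophil loss alone.

If counts are convincingly stable, your conclusion is reasonable. If they are higher, redo the experiment with rat 1A8 and its own control. Make the claim only if that weaker regimen substantially lowers ear neutrophils, leaves monocytes unchanged and still fails to alter thickness.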